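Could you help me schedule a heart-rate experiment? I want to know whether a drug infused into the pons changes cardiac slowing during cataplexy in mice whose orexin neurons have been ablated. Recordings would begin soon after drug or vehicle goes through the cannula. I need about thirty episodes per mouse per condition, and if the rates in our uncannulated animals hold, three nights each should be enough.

Check your episode yield before fixing the calendar. In orexin receptor knockout mice, a pontine cannula plus vehicle can remove nearly all arrests, for unknown reasons, while intraperitoneal saline leaves plenty. Your model might also be left with too few to analyze.

Record four to six dependable animals before surgery, once recovered, and after vehicle, ideally twice each. Divide thirty by the nightly vehicle count to estimate the nights required, allowing more if the drug reduces episodes. If that is impractical, change the delivery route before implanting more mice.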